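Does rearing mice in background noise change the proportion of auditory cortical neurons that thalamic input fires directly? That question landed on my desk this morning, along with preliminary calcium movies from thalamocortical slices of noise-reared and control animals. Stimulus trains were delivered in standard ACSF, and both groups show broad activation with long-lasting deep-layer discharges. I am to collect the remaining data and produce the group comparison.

These proportions could mostly reflect UP states. Reducing the current would probably discard direct responders too, since such bursts often start before short-latency spikes do. That ordering is tentative, so I will check it across intensities in both groups.

For each slice, I will pick a current that reliably evokes UP states in standard ACSF but none in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). After verifying that the early field potential holds steady, I will count responders in high divalents and compare those proportions, noting that both may be underestimates.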